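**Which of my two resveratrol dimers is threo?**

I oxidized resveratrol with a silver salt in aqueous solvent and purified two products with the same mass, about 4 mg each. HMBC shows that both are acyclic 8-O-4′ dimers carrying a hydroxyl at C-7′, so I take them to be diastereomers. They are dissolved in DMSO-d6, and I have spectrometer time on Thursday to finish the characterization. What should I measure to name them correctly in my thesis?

**Best answer**

The usual approach is the neolignan rule, which gives an H-7′/H-8′ coupling of 7–9 Hz for threo and 3–4 Hz for erythro, but that gap vanishes for your compounds in DMSO-d6. The rule comes mainly from chloroform spectra. Expect both samples at around 6.3–6.4 Hz, where erythro easily passes for threo. ROE correlations will not separate them either. Rotation about the C-7′–C-8′ bond probably averages the coupling, although this is unproven. The 7′-ethers have the same problem, so the hydroxyl cannot be solely responsible.

Use the carbon shifts instead.

1. Record both carbon spectra under identical conditions, with enough resolution to distinguish a few tenths of a ppm.

2. Identify C-7′ and C-8′ through HSQC and HMBC. In your alcohols they should lie near 76 and 83–84 ppm, respectively. Their order reverses in ethers, and you should only compare compounds sharing a C-7′ substituent.

3. Provisionally call the isomer with both carbons further downfield threo. This is the deciding step, and the difference is typically 0.5–1 ppm.

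4. Since that margin is narrow, recover both samples and redissolve them in acetone-d6. There you should see about 7.0 Hz for threo and 5.8 Hz for erythro. Measure the H-8′ doublet, because H-7′ may carry an extra 4.5–5 Hz splitting from the hydroxyl.

5. Check that the sample with the larger acetone coupling is the one with the downfield carbons. If it is not, or only one sample gives usable data, report the assignment as tentative.

When consulting published shifts, match the solvent. Erythro carbons in acetone lie beyond threo carbons in DMSO, so mixing solvents can reverse your answer.

Your thesis should say that this gives relative configuration only and rests on agreement with earlier NMR work rather than crystallography. The acetone check has little evidence behind it and is untested for ethers. Check a known pair before applying these numbers to cyclized dimers or other neolignans.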